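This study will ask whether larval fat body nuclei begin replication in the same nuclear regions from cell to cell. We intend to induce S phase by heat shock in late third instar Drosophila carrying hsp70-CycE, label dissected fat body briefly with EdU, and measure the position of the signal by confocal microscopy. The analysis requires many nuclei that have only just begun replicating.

Our starting pulse will be 30 minutes at 35 °C. In salivary glands of late third instar hsp70-CycE; SuUR larvae, this brings all nuclei into S phase within 90 minutes, whereas the customary 37 °C spreads entry across some two to three hours. Such a spread would confuse differences in stage with differences in position. Because the benefit and timing are unproven in fat body, we will first score labeling and patterns at 70 and 90 minutes against stage-matched unshocked larvae, sampling later if necessary. We will then collect at the earliest time that yields abundant early patterns.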